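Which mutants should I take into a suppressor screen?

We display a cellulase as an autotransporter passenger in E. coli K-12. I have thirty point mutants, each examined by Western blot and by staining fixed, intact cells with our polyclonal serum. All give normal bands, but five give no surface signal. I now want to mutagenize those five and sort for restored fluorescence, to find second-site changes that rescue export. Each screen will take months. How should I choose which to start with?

Best answer: First establish which of the five have an export defect to rescue. A single substitution can eliminate polyclonal staining of a passenger that is on the surface and working, apparently by changing its fold so that the few accessible epitopes are hidden. The Western stays normal because it uses denatured protein. Your screen could therefore recover changes that merely restore antibody binding.

Relabel the five "not detected by this antibody" and test them beside wild type in one strain, since background can affect staining.

1. Treat intact, unfixed cells at 10^9 cells/mL with proteinase K, starting at 20 µg/mL and 37°C. Use a time that removes wild-type passenger but spares a protease-sensitive periplasmic protein. Stop digestion and blot beside untreated cells with your serum. A lost band indicates exposure.
2. Add a triple FLAG tag near the passenger's C terminus, away from the substitutions, and verify unchanged expression. Co-stain for tag and passenger, with untagged and export-defective controls. Tag signal without serum signal indicates surface protein with hidden epitopes.
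3. If your passenger is normally shed, filter, precipitate and blot the supernatant. Correctly cleaved product without lysis supports export. For an anchored passenger, an empty lane means nothing.

Drop any mutant that shows exposure, preferably in two tests. Screen only those that are expressed, survive shaving, and show neither surface tag nor release. Confirm that their passenger is digested after permeabilization, because an altered fold may resist protease. Set conflicting cases aside as unresolved.

Evidence for this effect is thin, so I can't predict how many you will drop, and the folding explanation is inferred. You can probe it by comparing limited proteolysis time courses with wild type on tag blots. Different fragments would support a changed conformation.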